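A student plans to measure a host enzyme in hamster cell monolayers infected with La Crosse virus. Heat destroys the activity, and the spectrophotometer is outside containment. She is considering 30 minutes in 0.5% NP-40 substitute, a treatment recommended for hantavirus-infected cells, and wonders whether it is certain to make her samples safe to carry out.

**What goes wrong if a detergent is chosen for its strength or its effect on free virus?**

Live virus can leave containment. Unheated 1% SDS can pass against free hantavirus yet leave infected monolayers infectious, under conditions in which 0.5% NP-40 substitute leaves nothing detectable. Nobody knows why.

**Is NP-40 substitute therefore certain to work for her?**

No. Its success is known for three hantaviruses in Vero E6 monolayers of about 240,000 cells, using 100 µl for 30 minutes at room temperature. With her virus, cells and buffer, it is only a sensible first candidate, and survival remains a risk.

**What must she do before moving samples?**

She should confirm that the enzyme tolerates the buffer, then lyse her heaviest infected sample in triplicate, remove the detergent, culture the remainder and passage any negatives. PBS-treated infected cells and processed uninfected lysate spiked with a little virus must both yield virus. If any treated replicate does too, she must change reagent and retest. The samples stay contained until her exact protocol passes and receives biosafety approval.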